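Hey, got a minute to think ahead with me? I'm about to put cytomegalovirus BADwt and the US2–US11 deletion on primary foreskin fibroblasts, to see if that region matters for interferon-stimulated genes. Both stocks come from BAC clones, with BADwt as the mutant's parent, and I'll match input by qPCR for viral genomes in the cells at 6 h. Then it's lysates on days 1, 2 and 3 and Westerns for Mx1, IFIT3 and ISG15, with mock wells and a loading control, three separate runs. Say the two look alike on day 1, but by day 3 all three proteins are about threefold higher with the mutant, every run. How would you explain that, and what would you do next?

I'd take that to mean something in US2–US11 normally restrains the interferon response as infection proceeds. Next I'd restore the region and map the gene responsible.

Your design supports that reading. The mutant is compared with its own parent, intracellular genomes are matched, and three proteins move together in three runs. The similar day 1 levels fit too, since the first wave of induction is largely triggered by incoming particles, which should be much alike. A gap opening later is what you'd expect if newly made viral proteins damp the response and the mutant lacks one of them.

I did wonder whether unequal growth could open that gap, but this region is dispensable for replication in cultured fibroblasts, so a large difference is unlikely.

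A revertant should bring all three proteins back to BADwt levels, tying the effect firmly to the deletion. Then split the region into smaller deletions and follow with single-gene stop mutants. US9 is a sensible first candidate because it can interfere with STING and MAVS signalling, although several genes could contribute.

To locate the step affected, measure IFN-β mRNA, secreted interferon, phospho-STAT1 and the three ISG transcripts over the same days, and try blocking the type I interferon receptor. More interferon with the mutant would point to control of its production. Equal interferon with more phospho-STAT1 would point to signalling, while higher proteins with unchanged transcripts would suggest translation or turnover.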